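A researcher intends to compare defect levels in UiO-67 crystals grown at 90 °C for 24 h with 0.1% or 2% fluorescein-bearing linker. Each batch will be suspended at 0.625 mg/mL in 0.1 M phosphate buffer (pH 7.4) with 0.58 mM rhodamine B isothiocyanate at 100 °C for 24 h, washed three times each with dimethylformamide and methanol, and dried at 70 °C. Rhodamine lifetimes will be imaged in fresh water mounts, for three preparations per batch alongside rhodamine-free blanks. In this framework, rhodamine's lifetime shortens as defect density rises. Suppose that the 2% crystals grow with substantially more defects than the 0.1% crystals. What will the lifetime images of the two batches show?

Your comparison needs each batch to keep its as-grown defects through labelling, so the loading step matters most. UiO-67 is held together by zirconium–carboxylate bonds, and phosphate binds zirconium much more strongly than the linker does. Your suspension contains roughly 2 mM zirconium against 100 mM phosphate, about a fiftyfold excess. UiO-67 degrades in neutral phosphate even at room temperature, so after 24 h at 100 °C I would expect extensive linker loss and conversion to largely amorphous zirconium phosphate or hydroxide. The particles may keep their outlines and take up dye, so the images could still look convincing.

It is tempting to assume that identical treatment adds equal damage and preserves the difference. That would hold if the damage were small beside the original defect levels, but here it consumes the framework itself. The relationship between lifetime and defects in UiO-67 then no longer applies. Your rhodamine-free blanks would only establish background fluorescence, and the washes cannot restore the lattice.

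The batches also differ twentyfold in nominal fluorescein content, so bleed-through or energy transfer could distort the rhodamine decays unequally. That is a smaller concern, since much of the fluorescein linker will be released, and exciting rhodamine directly should largely avoid it.

Most likely, both batches will show broadly similar lifetimes, characteristic of rhodamine in the degraded solid, without the expected defect-related shortening in the 2% batch. Any remaining difference could reflect dye loading or residue texture and could not be assigned to growth defects. I would load the dye under mild, phosphate-free conditions, such as in dimethylformamide, and compare powder diffraction before and after loading. Check the drying and water mounting too, since UiO-67 tolerates water poorly, or image in dry solvent. With the framework preserved, the 2% crystals should show the shorter lifetime.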